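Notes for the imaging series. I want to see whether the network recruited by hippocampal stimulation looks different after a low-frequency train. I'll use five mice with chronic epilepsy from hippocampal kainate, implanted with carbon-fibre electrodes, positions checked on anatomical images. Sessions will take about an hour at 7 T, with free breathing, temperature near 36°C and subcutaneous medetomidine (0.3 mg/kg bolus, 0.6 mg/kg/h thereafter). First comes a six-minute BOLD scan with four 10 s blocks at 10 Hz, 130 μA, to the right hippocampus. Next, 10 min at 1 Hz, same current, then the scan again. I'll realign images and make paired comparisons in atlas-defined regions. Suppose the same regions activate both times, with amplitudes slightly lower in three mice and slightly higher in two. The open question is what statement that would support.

Let's put the two scans side by side and ask what differs besides the 1 Hz train. The mouse, electrode, current and atlas regions are the same, so lesion anatomy and fixed signal loss near the implant should largely cancel. What pairing cannot cancel is order, because the second scan always starts about sixteen minutes later.

Sedation is our first candidate. Medetomidine affects vascular tone and excitability, and a freely breathing mouse can drift in carbon dioxide. To mislead us, that drift would have to boost the response by about as much as the train suppressed it, across the activated regions. With continuous infusion, steady temperature and a short interval, modest drift is plausible and could hide a small effect. Neatly concealing the loss of part of the network is much less likely.

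Then we have the probe itself. In an epileptic hippocampus, 10 Hz can evoke afterdischarges, leaving the tissue refractory or driving a near-maximal response. Substantial refractoriness should give us fading blocks and a weaker second scan, yet we see no consistent decline. We can check the existing time courses for responses that outlast stimulation well beyond the haemodynamic lag. A strong probe could also override subtle changes in threshold, but that limits our claim to this stimulus without making the comparison wrong.

So we can say that, in these five sedated epileptic mice, 10 Hz stimulation at 130 μA recruited the same regions before and shortly after ten minutes at 1 Hz, with no consistent change in BOLD amplitude. Three down and two up is what ordinary scan variability would give us, and we should show the paired differences with their intervals. This supports a broadly preserved network response, while leaving open small changes, effects during the train and effects on spontaneous seizures.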